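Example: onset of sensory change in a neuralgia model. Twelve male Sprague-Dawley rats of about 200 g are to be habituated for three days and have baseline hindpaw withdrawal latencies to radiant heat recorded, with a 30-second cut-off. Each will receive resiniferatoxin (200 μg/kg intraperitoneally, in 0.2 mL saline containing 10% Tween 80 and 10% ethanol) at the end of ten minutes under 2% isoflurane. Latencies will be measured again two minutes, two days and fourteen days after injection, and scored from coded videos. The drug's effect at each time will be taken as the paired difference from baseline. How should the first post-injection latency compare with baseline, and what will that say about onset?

The radiant heat test requires an alert rat that can both sense heat and lift its paw promptly. Resiniferatoxin first excites and then disables TRPV1-bearing heat afferents, producing lasting increases in latency. Isoflurane also suppresses withdrawal, and two minutes after a ten-minute exposure the rats will still be emerging from it, whereas their baselines were recorded fully awake.

The solvent might seem another source of dulled responses, but 20 μL of ethanol is roughly 0.08 g/kg, far below the gram-per-kilogram doses that blunt nociception. Neither that, the small amount of Tween nor the needle should appreciably alter hindpaw sensitivity.

The first latency will therefore probably exceed baseline, perhaps reaching the 30-second cut-off, but this will not establish rapid drug onset, because residual anaesthesia could produce the same result. Pairing and coded videos cannot separate the two. To time onset, add a vehicle group given identical anaesthesia and begin testing once its latencies return to baseline, roughly 20 to 30 minutes later. The two-day and fourteen-day readings fall well after the isoflurane has cleared.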